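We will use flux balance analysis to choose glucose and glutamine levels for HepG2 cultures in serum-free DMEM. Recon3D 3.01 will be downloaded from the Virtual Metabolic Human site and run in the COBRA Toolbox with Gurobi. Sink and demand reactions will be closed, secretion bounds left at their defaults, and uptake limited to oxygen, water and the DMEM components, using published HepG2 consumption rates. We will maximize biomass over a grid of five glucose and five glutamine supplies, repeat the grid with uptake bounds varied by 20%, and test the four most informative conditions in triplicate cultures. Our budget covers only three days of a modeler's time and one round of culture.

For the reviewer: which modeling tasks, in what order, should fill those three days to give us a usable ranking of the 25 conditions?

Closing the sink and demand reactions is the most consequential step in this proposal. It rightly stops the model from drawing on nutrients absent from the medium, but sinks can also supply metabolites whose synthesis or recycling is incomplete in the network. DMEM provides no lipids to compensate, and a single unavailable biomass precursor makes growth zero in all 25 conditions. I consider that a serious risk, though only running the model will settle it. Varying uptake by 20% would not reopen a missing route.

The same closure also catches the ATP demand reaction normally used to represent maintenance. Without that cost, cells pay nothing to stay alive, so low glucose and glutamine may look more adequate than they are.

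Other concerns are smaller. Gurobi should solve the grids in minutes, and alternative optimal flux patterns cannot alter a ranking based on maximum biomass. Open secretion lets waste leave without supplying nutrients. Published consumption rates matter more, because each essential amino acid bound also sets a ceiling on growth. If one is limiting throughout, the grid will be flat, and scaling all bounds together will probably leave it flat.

The schedule therefore depends on which precursor the sinks have been supplying. In Recon3D 3.01 it is the lipid tails, a quirk found by testing the model, on limited evidence, and not one the proposal could reveal. Biomass phospholipids need the placeholders Rtotal, Rtotal2 and Rtotal3, but nothing makes them from real fatty acyl-CoAs. A triglyceride sink normally runs as their source, so closing it abolishes growth everywhere.

I would start by confirming that growth is zero in complete DMEM and returns when that sink is briefly opened. Close it again, because it supplies carbon your cultures lack. Spend the rest of that day making the three placeholder CoA forms interconvertible and adding a reaction that converts one each of palmitoyl-CoA, stearoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA into four Rtotal-CoA, an assumed ratio.

Use the second day to check that all four donors can be synthesized, minding that linoleate cannot, and that no ATP or carbon appears with uptake shut. On the third, with ATP maintenance restored, run the grid and its variations, report ties as ties, and pick four cultures around the limitation boundaries.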